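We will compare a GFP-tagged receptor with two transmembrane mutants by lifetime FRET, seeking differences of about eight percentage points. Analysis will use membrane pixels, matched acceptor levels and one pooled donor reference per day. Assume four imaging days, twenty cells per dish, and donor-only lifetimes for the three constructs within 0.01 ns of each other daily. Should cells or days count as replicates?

Any error bars will rest on one value standing in for several. Were it wrong for a construct, the estimate would inherit the mistake, just as wrongly treating a livestock DNA score as noise-free should depress its estimated accuracy. Distant mutations can shift a donor's baseline enough to erase its apparent FRET.

That requires unequal baselines, however, and yours agree to 0.01 ns. For GFP, this is worth about 0.4 percentage points against the eight you seek. The pooled reference is sound, and days are your replicates, because cells in a dish share a transfection.

1. Calculate each cell's efficiency from its amplitude-weighted lifetime and that day's pooled reference.
2. Average the cells for each construct and day.
3. Report each mutant's difference from wild type, with a confidence interval from the four daily differences.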